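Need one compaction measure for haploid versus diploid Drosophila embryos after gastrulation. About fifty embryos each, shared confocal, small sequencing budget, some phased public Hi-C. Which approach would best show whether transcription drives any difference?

I'd use two-color 3D DNA FISH, with and without transcription inhibition, and make your measure the median distance between probes about 200 kb apart. It gives a value for each embryo, fits a shared confocal and needs no sequencing. Inhibition is what tests cause, since correlating compaction with expression cannot.

Choose one active autosomal region and a silent control with the same probe spacing, labeling 20–30 kb at each end with Oligopaints. Split each ploidy into inhibitor and vehicle groups of about twenty, giving ten per region and leaving ten for piloting. Inject alpha-amanitin, starting around 0.5 mg/ml in the needle, just after gastrulation and fix 30–45 minutes later. Earlier treatment would disrupt development itself. Confirm shutdown with intronic smFISH in the pilot, and stage by morphology, because haploids go through an extra syncytial division.

The main trap is homolog pairing, which merges two chromosomes into one signal in diploids. It probably also stiffens them, so a haploid chromosome may fold differently with no change in transcription. Make your primary comparison between haploid chromosomes and clearly separated diploid homologs, scoring paired ones separately. This control is approximate, since the flanks may still be paired. Image a few hundred interphase nuclei per embryo in the same tissue so you have enough unpaired loci, and correct chromatic shift with multicolor beads. Record nuclear volume too, since haploid nuclei are smaller.

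Test the interaction between ploidy and treatment, with embryos as replicates. If inhibition shrinks the ploidy gap at the active region while the silent one holds steady, transcription probably maintains the difference. A gap that persists at both, with tight confidence intervals, points toward lost pairing, nuclear size or another ploidy effect, although transcription could have established it earlier. Pairing is more likely if separated diploid loci resemble haploid ones more than paired loci do.

Use the phased Hi-C to choose regions with relatively weak pairing and avoid placing probes across strong boundaries. Its single-homolog contacts still come from paired chromosomes, so they are an unreliable stand-in for unpaired ones. Low-input Hi-C is better if you need a genome-wide answer, but unphased diploid maps mix contacts within and between homologs, and phasing would stretch your budget without removing pairing's effect on folding. Practice injections and hand devitellinization on spare diploids first, as that is where you'll lose most embryos.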